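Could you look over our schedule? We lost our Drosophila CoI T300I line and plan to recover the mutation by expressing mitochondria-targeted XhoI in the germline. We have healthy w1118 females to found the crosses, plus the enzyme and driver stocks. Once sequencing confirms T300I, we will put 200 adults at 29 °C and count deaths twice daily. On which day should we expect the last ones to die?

T300I kills at 29 °C only in the right mitochondrial background: it is lethal with leucine at CoIII residue 109 and rescued by proline. Most stocks, including tested w1118, carry proline, so your flies would probably live normally.

Before predicting deaths, sequence the mtDNA coding region of your cultures, including the driver, and compare it with the original mutant's. Choose the closest match with homoplasmic leucine 109. Pass that mtDNA through females, bringing transgenes in through males. Confirm both sites in recovered lines, then pilot the assay, expecting death within five days.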